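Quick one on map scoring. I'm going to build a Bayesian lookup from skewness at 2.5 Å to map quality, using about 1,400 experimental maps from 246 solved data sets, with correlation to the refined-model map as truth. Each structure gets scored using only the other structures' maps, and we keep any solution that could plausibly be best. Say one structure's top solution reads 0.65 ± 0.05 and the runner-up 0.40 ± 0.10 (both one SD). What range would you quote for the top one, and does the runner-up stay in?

At face value, the top solution has a map correlation of about 0.55 to 0.75 at roughly 95% credibility. The runner-up spans about 0.20 to 0.60. Those intervals overlap, but what matters is the difference, which is 0.25 with an SD of about 0.11 if the errors are independent. That is 2.2 SD, giving the runner-up roughly a 1% chance of really being better under a normal approximation.

The main thing that could undo this is error bars that are too narrow. That could happen if a structure's own maps helped to calibrate its score, but you leave out the whole structure, so the spread already reflects prediction for an unseen case. The other 245 data sets should also be ample for a lookup on one variable. The two solutions do share a crystal, so their errors may be correlated, but a shared offset in skewness would tend to move both estimates together. That cancels in the difference and makes a reversal less likely. Non-normal tails could shift the exact probability, though it would have to rise about fourfold to reach 5%.

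So the straightforward reading holds. I'd quote 0.65, with an approximate 95% range of 0.55 to 0.75, and drop the runner-up at a conventional 5% cutoff for being plausibly best. It would be borderline only if you had deliberately chosen a much more cautious cutoff, around 1%.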